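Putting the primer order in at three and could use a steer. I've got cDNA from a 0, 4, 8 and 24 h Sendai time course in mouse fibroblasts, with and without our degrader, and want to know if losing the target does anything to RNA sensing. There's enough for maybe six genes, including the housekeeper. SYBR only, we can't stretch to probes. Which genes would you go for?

I'd order these six:

1. Ifnb1 is your main readout of sensing and should be strong at 4 to 8 h.
2. Ifit1 is a sensitive direct IRF3 target, although interferon also induces it.
3. Non-α4 Ifna covers interferon feedback and IRF7 activity, which can fail while IRF3 works normally. Use a published consensus pair.
4. Il6 gives you a view of the NF-κB arm, and can fall even when Ifnb1 is normal.
5. Sendai N shows whether the degrader changes viral load, which could otherwise pass for altered sensing.
6. Hprt is a reasonable housekeeper, provided its Ct holds steady with degrader and at 24 h.

Lower Ifnb1 and Ifit1 at 4 to 8 h with similar or higher Sendai N would point to impaired sensing or signalling. If Il6 also falls, suspect a shared step such as RIG-I or MAVS. Normal early Ifnb1 with low Ifna suggests a defect in IRF7 or the response to interferon, even if Ifna catches up by 24 h. Wild-type Sendai may hide a partial interferon defect, so if nothing changes, try transfected 5′-triphosphate RNA or a C- or V-deficient strain before ruling out your target.

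For speed, take the other mouse pairs from PrimerBank and a published N pair matching your strain, then check them in Primer-BLAST. Aim for 80 to 150 bp products and 60°C annealing. Standard desalted oligos are fine.

Ifnb1 and Ifna have no introns, so run no-RT controls if you have RNA left. They will also be nearly undetectable at 0 h, so compare treatments relative to Hprt at each time rather than as fold over baseline.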